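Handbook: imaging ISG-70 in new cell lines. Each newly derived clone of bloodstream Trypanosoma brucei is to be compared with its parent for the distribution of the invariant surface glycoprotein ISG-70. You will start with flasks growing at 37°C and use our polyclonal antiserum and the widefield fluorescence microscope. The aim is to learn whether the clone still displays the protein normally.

Do not add fixative to the warm flask. ISG-70 lies beneath the variant surface glycoprotein (VSG) coat, and direct formaldehyde fixation at 37°C makes it undetectable, even with 0.1% Triton X-100. A normal clone would look negative. The following preparation lets it stain without detergent.

1. Cool the centrifuge to 4°C, and stand 6% paraformaldehyde and buffer in ice. The buffer is PBS, pH 7.5, with 10 mM glucose, 40 mM sucrose and 0.1 mM adenosine. Doing this first means the cells will not wait on the bench.
2. Take 2 mL of culture and immediately add 10 mL of ice-cold buffer. These five volumes bring the temperature down quickly.
3. Spin at 11,000 g for 2 minutes at 4°C, then resuspend in 0.5 mL of ice-cold buffer. Never skip this step, because the handling may itself help expose epitopes.
4. Add 0.5 mL of the cold fixative, making 3%, and leave at 0°C for 10 minutes. Keep the tube in the ice, as experience at the bench suggests that partial warming weakens staining.
5. Wash twice to remove fixative, and let the cells settle on poly-lysine so that they stay attached.
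6. Block for one hour in 5% BSA with 0.1 M methylamine to limit background. Apply primary antibody overnight and secondary for one hour. All three incubations are at room temperature. If you are also staining something potentially internal, put 0.1% Triton in the block and primary to let antibodies in.
7. Process the parent and an ISG-70 null alongside the clone. The parent shows that a shielded protein is detectable, and the null establishes specificity. VSG and tubulin cannot replace the parental ISG-70 control, because both stain after warm fixation, tubulin with Triton.

Score clones only from cold preparations in which the parent shows clear ISG-70 staining.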